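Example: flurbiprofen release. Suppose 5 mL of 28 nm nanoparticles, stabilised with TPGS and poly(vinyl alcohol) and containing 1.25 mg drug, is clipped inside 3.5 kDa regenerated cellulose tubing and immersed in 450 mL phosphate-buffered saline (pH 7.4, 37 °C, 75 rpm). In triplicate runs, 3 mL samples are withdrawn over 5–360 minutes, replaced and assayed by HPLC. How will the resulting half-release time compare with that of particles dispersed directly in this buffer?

Let's imagine we get a smooth curve, tight triplicates and full recovery, yet the half-release time is wrong. Where could that happen unseen? Our samples come from outside the bag, so the drug must both leave the particle and cross the membrane. The HPLC can't tell us which step was slow.

We can first check the sink. We have 1.25 mg in about 450 mL, or 2.8 µg/mL. Flurbiprofen, with a pKa near 4.2, is ionised at pH 7.4 and soluble far above that, so the bath is fine.

Now we compare the two steps. The particle radius is only 14 nm, and the half-time for diffusion out of a sphere is about 0.03 times the radius squared divided by the diffusion coefficient. Even a slow, illustrative coefficient of 10⁻¹⁴ cm²/s gives about six seconds. For the bag, we have 5 mL behind roughly 15 cm² of membrane, with a permeability of perhaps 10⁻⁴ cm/s. That gives a half-time of roughly 40 minutes for completely free drug, even though it is far below the molecular weight cutoff. The particles would need to be exceptionally retentive to dominate.

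There is also binding inside the bag. Particles and any TPGS micelles stay concentrated there and take drug back up, while only the free fraction crosses. If a quarter is free, our 40 minutes becomes about 160. Direct dispersion dilutes those carriers about ninetyfold and favours unloading.

So we should expect a much longer half-release time by dialysis, roughly an hour to several hours, against probably seconds to minutes on direct dispersion. The curve will mainly describe membrane transport and partitioning. We should run dissolved drug through identical bags, alone and with blank particles and stabilisers, and measure release itself by direct dilution with rapid ultrafiltration, checked for drug recovery.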